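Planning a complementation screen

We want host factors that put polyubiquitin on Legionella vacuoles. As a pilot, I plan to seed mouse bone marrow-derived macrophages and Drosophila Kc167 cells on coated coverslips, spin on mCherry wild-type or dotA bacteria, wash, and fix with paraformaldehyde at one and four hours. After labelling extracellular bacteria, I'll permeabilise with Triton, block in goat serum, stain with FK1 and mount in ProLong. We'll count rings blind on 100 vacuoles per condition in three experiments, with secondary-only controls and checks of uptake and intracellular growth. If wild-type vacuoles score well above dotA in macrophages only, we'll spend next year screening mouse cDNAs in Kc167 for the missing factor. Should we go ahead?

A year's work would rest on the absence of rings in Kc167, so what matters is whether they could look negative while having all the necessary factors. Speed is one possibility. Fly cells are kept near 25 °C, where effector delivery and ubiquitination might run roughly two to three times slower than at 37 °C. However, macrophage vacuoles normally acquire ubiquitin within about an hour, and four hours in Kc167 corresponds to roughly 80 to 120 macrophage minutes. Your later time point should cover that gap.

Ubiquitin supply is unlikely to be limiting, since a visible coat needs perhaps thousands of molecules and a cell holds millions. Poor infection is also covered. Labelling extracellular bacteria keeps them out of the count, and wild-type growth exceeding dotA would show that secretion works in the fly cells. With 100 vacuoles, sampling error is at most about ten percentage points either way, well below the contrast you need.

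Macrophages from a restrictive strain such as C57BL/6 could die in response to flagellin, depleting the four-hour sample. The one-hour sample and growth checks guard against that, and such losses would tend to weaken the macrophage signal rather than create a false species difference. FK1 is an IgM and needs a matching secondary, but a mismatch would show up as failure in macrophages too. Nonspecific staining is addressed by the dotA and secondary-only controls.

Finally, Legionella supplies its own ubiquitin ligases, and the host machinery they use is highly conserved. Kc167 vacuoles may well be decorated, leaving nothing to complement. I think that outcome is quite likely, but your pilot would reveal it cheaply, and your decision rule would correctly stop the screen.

That assumes, though, that a decorated vacuole would be visible. Where is the rest of the cell's ubiquitin? Some is in cytosolic chains that FK1 also binds, and a ring counts only if it stands out from them. Brighter cytosol in Kc167 could hide a normal coat while growth, dotA and secondary-only controls all behaved perfectly. Such masking varies between labs and is unconfirmed in Kc167, so check it in your own cells.

I would start with intact cells, imaging both hosts at identical, unsaturated settings to see whether the macrophage rim's excess intensity would be detectable against fly cytosol. If not, stain vacuoles isolated from postnuclear supernatants of both hosts, scoring 100 per replicate against dotA. Commit the year only if Kc167 remains negative once background cannot explain it.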